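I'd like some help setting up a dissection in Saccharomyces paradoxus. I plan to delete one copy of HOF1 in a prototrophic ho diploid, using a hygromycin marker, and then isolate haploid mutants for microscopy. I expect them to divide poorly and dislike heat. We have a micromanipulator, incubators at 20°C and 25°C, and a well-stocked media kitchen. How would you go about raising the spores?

You're choosing conditions for a weak mutant whose tolerances you don't yet know. It is tempting to pick a low temperature and leave the agar to habit, but the two choices can interact, and the most nourishing plate isn't always the one on which a mutant survives.

In the W303 strain of S. cerevisiae, hof1Δ spores die on YPD at 25°C, yet most grow on synthetic glucose medium at that temperature. If yours behave similarly, routine plates could persuade you that the strain can't be made. I can't promise that they will, as the cause is unknown and tolerance varies even among cerevisiae backgrounds.

So split one sporulation four ways, onto YPD and synthetic complete plates at both 20°C and 25°C. For the synthetic plates, use 6.7 g yeast nitrogen base with ammonium sulfate, 20 g glucose and 20 g agar per litre, plus complete supplements. Leave out hygromycin, and allow about a week, or longer if colonies are still emerging. Choose the condition where the ratio of mutant to wild-type colonies comes closest to one. YPD is fine if recovery there is good. If synthetic wins, keep the segregants on it through scoring, freezing and imaging.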